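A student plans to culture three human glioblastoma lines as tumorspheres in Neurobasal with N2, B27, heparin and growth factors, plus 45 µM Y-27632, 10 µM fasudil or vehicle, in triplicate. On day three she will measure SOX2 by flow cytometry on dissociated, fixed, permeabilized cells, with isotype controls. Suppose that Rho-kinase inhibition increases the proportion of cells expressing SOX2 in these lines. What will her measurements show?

The number she gets is the SOX2-positive share of the cells that reach the cytometer, so the question is whether anything along the way removes cells unequally between treatments.

The first opportunity is in culture, where the inhibitors could kill cells and enrich SOX2-positive survivors. Y-27632 at 45 µM is above the usual 10 µM and may affect other kinases, while 10 µM fasudil is an ordinary dose. To turn a true 40% into 50% by killing alone, a drug would have to remove about a third of the negative cells while sparing every positive one. That is unlikely over three days, since Rho-kinase inhibition generally improves survival in dissociated stem-like cultures. Agreement between the two drugs would also argue against toxicity peculiar to the high dose.

Next come harvesting and dissociation. Cells could stay on the plastic, remain in clumps excluded by the singlet gate, or die when separated. These inhibitors can alter adhesion and sphere size, but hiding the increase would require substantial loss that depends on both treatment and SOX2 status. Three-day spheres are small and usually dissociate readily, so collecting the whole well and fixing promptly should keep this minor.

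After that, fixation retains SOX2 in the nucleus, permeabilization gives the antibody access, and washing losses should be similar across groups. Neither drug should alter the epitope. Isotype gates are imperfect, but their placement should mostly affect the absolute percentages and leave the direction of the difference intact.

She should therefore see a higher percentage of SOX2-positive cells with both Y-27632 and fasudil than with vehicle in all three lines, reflecting the real increase. Its size will vary, with less room to rise in any line that starts mostly positive. The measurement alone will not say whether cells switched SOX2 on or positive cells survived and expanded better.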